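On an X-ray map of a leaf, a metal can show up as bright spots. Probe on and off them, and its chemistry looks similar. But only fairly metal-rich points give readable spectra, which may be why bulk tissue can tell another story. Readings with a common blind spot cannot vouch for each other.

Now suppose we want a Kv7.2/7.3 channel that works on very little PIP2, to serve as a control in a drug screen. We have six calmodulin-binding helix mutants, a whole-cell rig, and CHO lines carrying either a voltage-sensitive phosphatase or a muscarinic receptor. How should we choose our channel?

Using both lines is like probing on and off the spots. Each shows how current survives falling PIP2, and neither distinguishes tight binding from slow exchange. That may be why some helix mutants outlast wild type in both assays while apparently needing more lipid. We could pick the hungriest channel of the six.

The leaf calls for broader sampling, but we need a different manipulation. Express each candidate and wild type with and without PIP5K to raise PIP2, keeping channel DNA and subunit ratios fixed. Measure absolute current density at +40 mV. Look for healthy basal current and less gain than wild type, and reject candidates that start small and need rescuing. Record decay and recovery as separate kinetic specifications.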